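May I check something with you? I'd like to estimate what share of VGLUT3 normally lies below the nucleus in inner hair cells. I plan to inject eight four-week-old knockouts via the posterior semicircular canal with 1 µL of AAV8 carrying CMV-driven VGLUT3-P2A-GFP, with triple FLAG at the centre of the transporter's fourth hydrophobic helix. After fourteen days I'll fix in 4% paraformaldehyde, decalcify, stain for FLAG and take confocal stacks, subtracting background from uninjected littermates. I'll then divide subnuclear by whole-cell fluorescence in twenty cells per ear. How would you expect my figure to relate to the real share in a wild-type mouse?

I wouldn't expect your figure to represent the wild-type share. It will most likely come out too low, and I'd redesign the construct before injecting anything.

The trouble is where the tag sits. A FLAG tag on a free terminus is often harmless, but triple FLAG is about 22 residues, rich in aspartate and lysine, and you're putting it in the middle of a helix that has to cross the membrane. That insert is about as long as the helix itself and far too charged to sit in the bilayer. The helix will very probably fail to insert properly, which can also upset the topology of the helices after it. Such a protein is usually held in the endoplasmic reticulum and degraded.

What would you see, then? Native VGLUT3 travels on vesicles that are plentiful in the basal part of the cell, near the ribbon synapses. Your FLAG signal would mostly mark reticulum and perhaps aggregates around and above the nucleus. There is some reticulum at the base too, so you might get a believable fraction, but it would describe where the cell keeps a misfolded protein. I can't predict the size of the error well enough to correct for it.

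Would your controls warn you? GFP is released as a separate protein at P2A, so the cells could be bright green regardless, and uninjected littermates only tell you about background staining.

The simplest route is to stain wild-type cochleae with a VGLUT3 antibody, use the knockouts to confirm specificity, and take the same ratio. That also avoids CMV-driven overexpression. If you need a tag, move it to a cytoplasmic terminus, and confirm that the construct restores auditory brainstem responses and matches the native staining pattern before relying on it.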